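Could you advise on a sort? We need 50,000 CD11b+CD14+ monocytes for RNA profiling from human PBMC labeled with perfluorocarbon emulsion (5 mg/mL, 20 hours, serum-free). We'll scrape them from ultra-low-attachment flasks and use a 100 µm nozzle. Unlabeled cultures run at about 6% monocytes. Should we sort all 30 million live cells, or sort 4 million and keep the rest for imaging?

Your cells must get through a collection step before the sorter sees them. Such steps tend to hold back whatever clings best, even with equipment chosen to let it go. Marine biologists meet this with fibrous prefilters, which remove many bacteria far smaller than the stated rating, probably by trapping them among the fibres.

A low-attachment flask is no guarantee either. Labeled monocytes may remain on it, or may internalize CD14 and miss your gate; the cause is unsettled. Four million cells promise 240,000 monocytes on paper, yet could leave you well short.

Sort all 30 million. Overnight labeling can reduce the measured fraction 8- to 17-fold even with scraping and good viability, so provisionally budget for 5–12% of your usual frequency. At the low end, that means 0.3%: just 12,000 monocytes from the small sort, or 90,000 from the large one, before sorting losses. First compare absolute monocyte yields in labeled and unlabeled pilot cultures, and stain a cold EDTA rinse of the harvested flasks. If cells are physically missing, report the RNA profile as that of the recovered monocytes, which may be unrepresentative.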